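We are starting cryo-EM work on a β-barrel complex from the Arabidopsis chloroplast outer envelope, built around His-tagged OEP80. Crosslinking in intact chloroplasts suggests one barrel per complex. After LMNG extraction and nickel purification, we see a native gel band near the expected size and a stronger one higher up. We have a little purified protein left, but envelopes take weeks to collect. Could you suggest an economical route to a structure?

The upper band could be two complexes that joined in detergent. Cutting it away by gel filtration would waste scarce material, and keeping it could give you a barrel distorted by its partner. Aim to prevent the contact during extraction. Arginine does this for fungal SAM, although transfer to your complex is uncertain.

1. Use the leftover protein to screen additives, including arginine, against buffer and water controls. Ramp from 20 to 95 °C at 1 °C per minute, watching aggregation as well as unfolding. Hits are only leads, and purification may need a lower dose than the screen.
2. Divide a small envelope batch into portions with and without your candidate, starting with 200 mM arginine. Use about 10 mg/mL protein in cold 100 mM Tris-HCl, 150 mM NaCl, 10% glycerol and protease inhibitors, at a final pH of 8.0. Only then add 2% LMNG, and extract for 1.5 hours.
3. Clarify and load onto nickel resin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 0.02% GDN and 20 mM imidazole, then raise imidazole to 300 mM to elute. Maintain 200 mM arginine throughout for the treated portion, and avoid EDTA.
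4. Examine the flow-through and washes. This nickel version is untested, and arginine can weaken binding. If much protein escapes, lower the imidazole, lower the arginine or move to a Strep tag.
5. Drop the additive at gel filtration, using 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Bring the peak to about 5–6 mg/mL.
6. Let blue-native PAGE of the eluates and concentrates decide. Choose the smallest dose that makes single complexes predominate, and use SDS-PAGE to rule out subunit loss.

Commit the remaining envelopes only after that pilot, and still watch for paired particles in the class averages.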